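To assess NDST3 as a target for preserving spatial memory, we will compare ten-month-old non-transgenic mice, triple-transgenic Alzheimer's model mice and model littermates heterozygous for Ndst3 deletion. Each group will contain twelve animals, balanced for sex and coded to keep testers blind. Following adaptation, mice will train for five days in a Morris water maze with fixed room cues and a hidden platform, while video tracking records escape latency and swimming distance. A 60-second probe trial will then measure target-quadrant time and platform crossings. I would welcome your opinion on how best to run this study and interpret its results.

Escape latency depends on swimming speed as well as memory, and transgenic mice may swim differently. However, your tracking already gives distance and therefore speed. Slower swimming would lengthen latency and reduce crossings, but would have little effect on path length or quadrant preference, so the design can distinguish these explanations.

Run about four trials daily from varied starts, then probe without the platform 24 hours later. Analyse training with a repeated-measures model including sex, and make heterozygotes versus model littermates the primary comparison. If the model mice are impaired, shorter paths and greater target-quadrant time in heterozygotes, against 25% chance, would support reducing NDST3 to preserve spatial memory.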